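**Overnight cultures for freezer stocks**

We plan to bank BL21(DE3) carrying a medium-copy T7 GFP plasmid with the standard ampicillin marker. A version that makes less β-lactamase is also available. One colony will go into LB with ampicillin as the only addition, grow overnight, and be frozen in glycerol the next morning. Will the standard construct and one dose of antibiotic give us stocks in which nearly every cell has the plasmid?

Yes. Plasmid loss in this system follows induction, which leaves about half the cells without the standard plasmid within six hours. Weakening the marker delays that loss, and explaining such an improvement calls for cultures with and without antibiotic. These cells, however, receive no inducer. Uninduced cultures keep the standard plasmid overnight even with no ampicillin, so the routine procedure applies.

1. Pick a colony from a fresh selective plate, so that the culture starts from plasmid carriers.
2. Inoculate LB containing ampicillin at 100 µg/mL. This concentration kills the plasmid-free host and lets cells with the standard marker grow.
3. Shake overnight without topping up the drug. β-lactamase will break it down, but retention over this period does not depend on it lasting.
4. Add glycerol and freeze in the morning as usual, since nearly all the cells will still be carriers.

Bank the standard construct with the single dose. This job needs neither a marker swap nor extra control cultures.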